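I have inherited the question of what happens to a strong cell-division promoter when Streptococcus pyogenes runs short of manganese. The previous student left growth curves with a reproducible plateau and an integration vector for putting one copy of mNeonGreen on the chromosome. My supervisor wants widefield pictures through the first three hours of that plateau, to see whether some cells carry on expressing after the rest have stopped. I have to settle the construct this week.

Arrested cells will not dilute old protein, so I need degradation. My reflex is ASV, but in this species it would leave me with barely detectable cells before the experiment even began. The better ending is LDD. I have always thought of it as the stable control, yet in S. pyogenes it should roughly halve the signal over my three hours while preserving most of the starting brightness.

So I will order codon-optimized mNeonGreen with the full S. pyogenes ssrA tag, ending in LDD, and place untagged and promoterless controls at the same site. My first test is whether growing cells in RPMI-based medium stand well above the promoterless ones.

The expected decay rests on bulk measurements in a single strain, so I want my own number. After confirming susceptibility, I will compare 100 µg/mL spectinomycin with water, subtract background, and use k = −ln(F(t)/F(0))/t.

I will also block translation at the plateau. Even silent cells will still glow, so only untreated cells brighter than that blocked distribution will suggest continued expression.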